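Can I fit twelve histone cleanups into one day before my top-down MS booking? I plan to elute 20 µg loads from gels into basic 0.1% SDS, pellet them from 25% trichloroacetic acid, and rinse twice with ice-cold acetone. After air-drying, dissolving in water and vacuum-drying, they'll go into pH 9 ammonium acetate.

Acetone and base in one protocol caught my eye, since reactive cleanups can create forms that look biological. Added directly to a basic eluate, acetone can lose H1 and give +98 Da satellites, probably through base-promoted condensation.

That requires the two to meet. Your acetone touches only a pellet already precipitated by acid, and it has evaporated before the final buffer arrives. Brief cold washes at that stage are the normal procedure, which retains H1.

So yes, run all twelve together as planned. Allow 30 minutes on ice, a 10-minute spin, two washes with 5-minute spins and 20 minutes of air-drying. With handling, book about two hours, plus vacuum-drying time.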